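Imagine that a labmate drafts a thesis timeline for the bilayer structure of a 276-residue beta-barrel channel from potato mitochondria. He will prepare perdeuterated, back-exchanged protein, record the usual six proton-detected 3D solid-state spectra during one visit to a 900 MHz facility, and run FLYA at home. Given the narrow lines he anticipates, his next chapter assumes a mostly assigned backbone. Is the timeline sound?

The timeline needs more measurement and a lower target. However narrow the lines, he should expect those six spectra to yield confident FLYA assignments for only about a quarter of such a barrel. One added pair should roughly double that, while later additions bring much less. He can use either the 4D (H)COCANH and (H)(CO)CACONH or the 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. He should lengthen the visit to fit both members of one pair, base the next chapter on about half the sequence, and set aside time to verify and extend the assignments manually.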